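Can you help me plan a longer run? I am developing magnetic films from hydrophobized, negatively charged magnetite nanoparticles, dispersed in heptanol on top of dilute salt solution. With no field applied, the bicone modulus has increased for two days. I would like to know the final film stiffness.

Waiting may only collect sediment. Water entering heptanol could aggregate your particles, which would sink and raise the modulus without adsorbing. Presaturation could hasten this.

The evidence comes indirectly from silica, so check yours. Stand dispersions in dry, partly wet and saturated heptanol, and dry heptanol over your solution, matching the run's duration, depth and vessel material. Monitor haze and supernatant concentration. If water promotes settling, start dry and stop before appreciable deposition.

Separately, compare pendant drop tension against particle-free oil. Unchanged tension with haze and no plateau means probable sedimentation.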